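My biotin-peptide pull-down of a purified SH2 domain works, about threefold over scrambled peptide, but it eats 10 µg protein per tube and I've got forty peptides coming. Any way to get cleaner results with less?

Yes, I'd move it to a streptavidin plate, which should need about 0.1 to 0.5 µg protein per well and lets you run all forty peptides together.

- Coat with 100 µL of 1 µM peptide for an hour, wash, and block with free biotin and 3% BSA. Avoid milk, which contains phosphoproteins and biotin.
- Bind for an hour in TBS with 0.05% Tween-20, 1% BSA and 1 mM DTT. First titrate the domain from 10 nM to 1 µM on your known binder, then screen in duplicate below saturation.
- Wash three or four times quickly, since SH2 complexes dissociate fast, and detect with an HRP antibody against your tag in DTT-free buffer.

Assuming these are phosphopeptides, the unphosphorylated version is a better negative control than a scramble, which still carries phosphotyrosine and may be shrinking your threefold window. Put your known binder and a no-peptide well on every plate.

If you'd rather keep the pull-down, try 0.5 to 1 µg protein with 10 µL magnetic bead slurry in 100 µL, move to a fresh tube at the last wash, and detect by western.

For real affinities, or if washing loses the signal, use competition fluorescence polarization. It needs one fluorescent peptide and protein near its Kd in 20 µL wells, and your biotinylated peptides can serve as the competitors.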